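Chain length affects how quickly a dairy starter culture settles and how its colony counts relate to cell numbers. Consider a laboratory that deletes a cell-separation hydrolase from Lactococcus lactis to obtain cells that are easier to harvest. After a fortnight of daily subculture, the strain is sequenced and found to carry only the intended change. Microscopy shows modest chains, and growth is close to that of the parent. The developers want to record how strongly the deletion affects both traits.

These measurements describe a strain that has spent two weeks living without the enzyme. Its initial defect may have been greater. A separation mutant can regain much of its growth and lose its longest chains in around five transfers, even though sequencing detects no suppressor. The evidence concerns an amidase in one other species and provides no correction factor, so the starter must be tested directly.

Construct the deletion again and freeze several independent isolates as soon as they appear, however poorly they grow. Note plate growth, colony texture, and cell arrangement straight away. Subculture these isolates and the parent for at least as many transfers as the original strain received, counting construction and saving stocks along the way. Revive the first and last stocks together, with as little growth as possible.

Compare complete chain-length distributions by light microscopy, avoiding vortexing and including clumps. Disappearance of the longest chains is the telling sign. Assess growth and settling separately, as one trait may hold while another drifts.

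Where the stocks agree, routine cultures will serve for that trait. Where they differ, give both results with transfer numbers, and treat the earlier as the best estimate of the deletion's effect.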